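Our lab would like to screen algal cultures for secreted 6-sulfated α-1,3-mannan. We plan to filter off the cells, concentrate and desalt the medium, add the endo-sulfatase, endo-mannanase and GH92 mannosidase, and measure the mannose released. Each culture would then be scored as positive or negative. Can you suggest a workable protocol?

Put an anion-exchange step before the digest. Active enzymes can give no signal at all on merely concentrated, desalted exudate, so negatives from your plan would be inconclusive. Start with a 1.35 M NaCl wash and 2.5 M elution, confirm the mannose-rich fraction by acid hydrolysis, then desalt and digest it.

Add an exo-acting mannose-6-sulfate sulfatase before measuring mannose, since your enzymes mainly release the sulfated sugar.

Evidence on the interference is limited, so check it yourself. Score "not detected" only when a pure mannan spike responds equally in purified sample and buffer.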